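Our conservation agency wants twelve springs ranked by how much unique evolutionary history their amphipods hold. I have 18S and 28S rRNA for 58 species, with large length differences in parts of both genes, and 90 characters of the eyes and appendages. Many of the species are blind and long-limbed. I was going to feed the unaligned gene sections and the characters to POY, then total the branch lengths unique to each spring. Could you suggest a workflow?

Your ranking depends on how those genes are aligned. Given complete freedom, POY may reposition nucleotides to unite the blind lookalikes, even under equal costs, disguising distinct lineages as close relatives.

Match the sequences to rRNA structural models and hold all reliably homologous sites fixed with the prealigned option. Submit just the doubtful regions unaligned, as individual fragments, keeping unrelated helices separate. Add morphology, build the tree, and only then score the springs.

Improved accuracy is unproven, so repeat the ranking from molecules alone and flag any spring whose priority changes.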